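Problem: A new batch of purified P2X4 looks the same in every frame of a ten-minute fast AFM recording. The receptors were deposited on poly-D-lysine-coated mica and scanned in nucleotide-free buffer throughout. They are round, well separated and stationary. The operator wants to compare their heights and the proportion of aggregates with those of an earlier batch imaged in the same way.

Keep the coating and measure the images you have. Polylysine becomes a concern when you follow a ligand-triggered shape change, because firmly attached receptors can respond slowly or appear inactive. Such work calls for weaker adsorption. Here no ATP was supplied, so there was no response to suppress, and unchanging particles are expected. Holding them still helps a static measurement. Flatten each image, measure particle heights against the nearby background, and count aggregates using the same size threshold for both batches. Sample several fields at the same low imaging force.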